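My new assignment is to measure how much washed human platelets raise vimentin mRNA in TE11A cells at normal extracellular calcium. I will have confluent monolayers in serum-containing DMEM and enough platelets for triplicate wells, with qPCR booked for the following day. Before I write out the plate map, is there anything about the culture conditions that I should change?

The words "at normal extracellular calcium" settle this. If I wanted to see how strongly TE11A cells can respond to platelets in DMEM, I would add 2 mM EGTA, which boosts vimentin mRNA induction, whereas going above 3 mM nearly eliminates it. But chelating the calcium would take away the very condition I have been asked to study. Platelets still induce vimentin in ordinary medium, and that smaller response is the quantity I want. I will use my usual DMEM, include no-platelet controls, and harvest at 18–20 hours.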